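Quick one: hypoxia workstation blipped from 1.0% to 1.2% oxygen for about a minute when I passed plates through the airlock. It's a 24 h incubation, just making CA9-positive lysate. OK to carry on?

Yes, carry on. A minute at 1.2% is still well within the range that induces CA9, and the oxygen dissolved in the medium will barely have changed. CA9 protein is also long-lived, so harvest at 24 hours as planned.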